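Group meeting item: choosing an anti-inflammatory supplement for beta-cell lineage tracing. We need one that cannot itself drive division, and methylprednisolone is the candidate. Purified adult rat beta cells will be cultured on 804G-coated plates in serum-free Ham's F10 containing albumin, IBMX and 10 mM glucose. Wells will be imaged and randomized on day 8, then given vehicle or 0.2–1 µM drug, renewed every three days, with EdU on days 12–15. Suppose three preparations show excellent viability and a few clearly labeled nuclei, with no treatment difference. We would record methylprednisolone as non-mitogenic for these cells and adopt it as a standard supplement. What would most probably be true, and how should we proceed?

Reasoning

Could the assay simply be dead? I doubt it. Viability is excellent, and the labeled nuclei show that EdU works. Is the dose too low? No, this range should engage the glucocorticoid receptor, and renewal covers decay.

Why do we expect a steroid to be non-mitogenic? That comes largely from lymphocytes, fibroblasts and the developing pancreas. Purified adult beta cells may differ. Glucocorticoids expand beta-cell mass in adult rats. Insulin resistance usually gets the credit, but that does not exclude a direct action. Here glucose activates the cells, IBMX raises cAMP, and there is no serum steroid in the controls. I think those conditions could well let a glucocorticoid recruit cells into division.

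Then why would we see nothing? I look at the timing. The design treats day 8 cells as equivalent to fresh ones. Are they? They have spent a week under constant stimulation without steroid. Their glucose responsiveness can drift, and the recruitable fraction may shrink while survival stays excellent. A standard supplement would be present from the start, and that exposure is never tested. Could we also miss an early burst? Yes, since the first four treatment days go unlabeled. But the day 8 images would let us check for added cells, so lost responsiveness worries me more.

I think the null would most probably reflect the late start, and methylprednisolone could still drive division in freshly plated cells. I am moderately confident of that risk and less sure of the mechanism. I would record only that late addition had no effect on labeling at days 12 to 15. Before adopting it, I would compare day 1 and day 8 starts in the same preparations, each against vehicle. I would follow both for two weeks with successive EdU windows in parallel wells and absolute beta-cell counts. If early treatment raises division, choose another supplement.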